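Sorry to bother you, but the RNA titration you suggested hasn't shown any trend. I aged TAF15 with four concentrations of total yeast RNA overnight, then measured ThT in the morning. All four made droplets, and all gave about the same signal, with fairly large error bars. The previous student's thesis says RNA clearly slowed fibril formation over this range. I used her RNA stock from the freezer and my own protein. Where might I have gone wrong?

It's no bother, and you may have done nothing wrong. My best guess is that all four samples had reached their plateau by morning. RNA can delay fibril formation without changing the final amount, so a single late reading would miss the effect. Check whether the thesis shows time courses, and when her curves separated. Your protein may also convert faster than hers if it carries a few seeds.

The opposite is possible too: nothing had converted yet, and you measured background from droplets and RNA, both of which raise ThT fluorescence. Compare an aged sample with a freshly mixed one at the same settings. A much brighter aged sample suggests you read too late, while similar signals suggest you need longer.

The next suspect is the RNA, which may have degraded with storage and repeated thawing. Run some on a gel beside fresh stock, since A260 won't reveal degradation, and replace it if it runs noticeably smaller. Also check your protein's A260/A280. A value well above 0.6 to 0.7 suggests it already carries nucleic acid, which could mask the titration and calls for a high-salt wash during purification.

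For the repeat, spin the protein at about 20,000 g for 10 minutes before inducing droplets, remeasure its concentration, and match her RNA-to-protein ratios, salt and temperature. Set up the four concentrations plus a no-RNA control in quadruplicate, with an RNA and ThT blank for each. Form the droplets directly in each well, because they settle and pipette unevenly, which could explain your error bars. Seal the plate, avoid the edge wells, and read every 10 to 15 minutes for 48 hours, then compare times to half-maximal signal.

If the curves still overlap with fresh RNA, extend the range tenfold each way and try her protein alongside yours, if any remains.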